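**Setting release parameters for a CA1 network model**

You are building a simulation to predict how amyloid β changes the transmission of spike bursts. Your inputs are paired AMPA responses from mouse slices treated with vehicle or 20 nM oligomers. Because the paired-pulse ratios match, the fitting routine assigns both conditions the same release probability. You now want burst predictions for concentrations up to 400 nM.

Paired-pulse ratios reflect receptors as well as terminals, so matching values under amyloid do not establish matching release. Constrain that parameter with FM1-43 or pHluorin imaging across your concentrations, since release may increase near 20 nM yet decrease near 400 nM.

Resting AMPA receptor desensitization could obscure the increase, but this proposal awaits replication, and reports conflict on whether desensitization usually depresses the ratio. Check locally, as secondary evidence, by blocking it with 100 µM cyclothiazide in both conditions. Run time-matched slices without cyclothiazide to distinguish its action from drift.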